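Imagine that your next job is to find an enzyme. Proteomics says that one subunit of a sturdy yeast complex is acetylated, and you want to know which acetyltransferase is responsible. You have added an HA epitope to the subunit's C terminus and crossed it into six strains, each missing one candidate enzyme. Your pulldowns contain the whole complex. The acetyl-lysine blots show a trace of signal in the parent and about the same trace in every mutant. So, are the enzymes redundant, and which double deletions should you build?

Before you cross anything, look at the parent lane. To find an enzyme by loss of signal, you need a signal to lose, and your epitope may already have removed most of it. A tag on the end of a protein can suppress its acetylation while the complex looks perfectly fine. We know this from just one protein, the septin Shs1, so treat it as something to test.

Restore the untagged subunit and move the tag to a stable partner that runs elsewhere on the gel. Pull down the intact complex, stain some, and blot the remainder, preferably with two different acetyl-lysine antibodies. Make sure that your band vanishes when you delete its gene. Now divide its acetyl signal by the amount of that subunit, and do the same for the HA version.

If the native protein gives a much higher ratio, your screen was nearly blind. Repeat the six single deletions using the partner as bait, and look for a ratio that drops. Only then can you sensibly discuss redundancy.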